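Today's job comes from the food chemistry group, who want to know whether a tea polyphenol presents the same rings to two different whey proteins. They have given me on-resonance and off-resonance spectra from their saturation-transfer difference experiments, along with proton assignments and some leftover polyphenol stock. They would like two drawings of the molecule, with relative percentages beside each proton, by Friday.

First I need the polyphenol alone, under identical conditions, to overlay on each protein's unfiltered off-resonance spectrum. Exchange with the bound state can broaden a contacting ring's protons until they give no STD, even with ligand in large excess. Normalizing would then hand 100% to another ring. If particular signals broaden severely only with one protein, its drawing gets no percentages. I will label those protons "probably involved, STD unmeasurable" and read them together with the surviving STD signals. Only rings that stay sharp and lack STD get "no contact detected".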